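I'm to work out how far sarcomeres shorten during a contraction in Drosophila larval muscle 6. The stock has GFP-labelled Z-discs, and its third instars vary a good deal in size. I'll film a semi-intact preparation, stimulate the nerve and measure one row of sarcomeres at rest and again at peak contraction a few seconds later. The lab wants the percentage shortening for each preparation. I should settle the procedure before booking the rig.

Does the spread in size need handling? It could if I were comparing resting sarcomere length between separate groups of larvae. Resting length increases with body size, quite probably within the third instar as well, so one group could have longer sarcomeres just by being larger. Different labs get different answers there, so I would check the slope against fibre length in our controls before deciding whether to match or adjust.

Here both measurements come from the same sarcomeres in the same animal, seconds apart. The larva has the same size and age in both frames, so neither can explain the change. An ordinary paired measurement is what I need.

1. I'll pin each preparation in the same way and avoid overstretching it, since stretch changes the starting length.
2. I'll find muscle 6 in the same segment each time and choose a row of about ten sarcomeres with sharp Z-discs.
3. I'll record a quiet baseline and apply a fixed stimulus, filming fast enough to follow each Z-disc as it moves.
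4. I'll measure between the first and last Z-discs at rest and at peak contraction, dividing by the number of sarcomeres. Following the very same Z-discs matters most, because the pairing depends on it.
5. I'll reject recordings in which the row leaves focus or I lose track of its ends.
6. I'll calculate percentage shortening as 100 × (resting length − contracted length) / resting length.
7. I'll average repeated contractions within each preparation and treat the larva as the replicate in any summary.

Nothing in this calls for a size calibration or a restricted range of fibre lengths. I'll book the rig, use the healthy larvae as they come and report the paired shortening for each.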